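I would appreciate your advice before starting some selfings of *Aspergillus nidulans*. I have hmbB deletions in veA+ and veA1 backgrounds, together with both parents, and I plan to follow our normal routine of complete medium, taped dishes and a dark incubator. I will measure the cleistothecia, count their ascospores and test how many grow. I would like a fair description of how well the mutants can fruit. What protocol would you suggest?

Go straight to deep plates and leave off the tape. Your routine suits the parents, but both mutants will give only barren or small cleistothecia with few spores. Removing the tape from an ordinary plate is not enough. With deep agar as well, a few reach normal size, at roughly twice the diameter and, depending on age, with ten or more times the spores.

Here is how I would proceed.

1. Measure 40–45 mL of complete medium into every 9 cm dish, including those for the parents.
2. Inoculate sparsely enough for each colony to have a free edge.
3. Incubate in the dark at 37 °C. Keep the lids on, and make sure that nobody seals them partway through.
4. Work around the perimeter under a dissecting microscope, as this is where the full-sized mutant cleistothecia appear. Keep their measurements apart from those of the miniatures.
5. Aim to collect live spores at two to four weeks, treating that as a starting point because the best age is not established. In the veA+ mutant, counts climb as viability drops. Expect no more than about ten live spores per cleistothecium during that period, and none by six weeks.
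6. Count the spores and plate thousands from each mutant, combining cleistothecia if you have to. Divide colonies by spores plated, and compare each mutant with the parent that shares its veA allele.
7. Include agar volume, closure, culture age and sampling position in your report.

The mutants may prefer an intermediate degree of oxygen restriction, or the extra agar may simply supply water and nutrients while the loose lid permits gas exchange. You can use the recipe without resolving that. Base your account of attainable size on the deep, unsealed plates, and report viability as a separate result.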